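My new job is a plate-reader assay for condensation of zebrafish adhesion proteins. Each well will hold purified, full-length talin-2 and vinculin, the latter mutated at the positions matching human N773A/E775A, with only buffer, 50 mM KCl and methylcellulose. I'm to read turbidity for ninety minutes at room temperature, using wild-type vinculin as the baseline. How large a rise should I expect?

Any estimate depends on a single modification switching something off completely. Where two things independently sustain a state, though, the survivor covers for the missing one. Drugs that destroy a protein by recruiting two enzymes behave like this. An isomer able to recruit just one can match the original, probably by building up in cells and using that enzyme more, and the other enzyme is undervalued.

For me, the sustained state is autoinhibition. The human protein is fastened head to tail in two places, and these mutations loosen only one. I can't be sure about fish, but my guess is a trace indistinguishable from baseline. I could easily misread that as meaning that fish vinculin's opening has no bearing on condensation.

What works with human vinculin and closed talin-2 is the full-length protein with both fastenings undone: N773A/E775A in the head, and K944Q, R945Q and K1061Q in the tail. The talin-binding D1 piece alone fails. So I'll check that those residues are conserved, order the fivefold fish equivalent, and run it beside each partial mutant at 1–6 µM. It should be the only one to turn cloudy, and I'll look for round, fusing droplets under the microscope before trusting the signal.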